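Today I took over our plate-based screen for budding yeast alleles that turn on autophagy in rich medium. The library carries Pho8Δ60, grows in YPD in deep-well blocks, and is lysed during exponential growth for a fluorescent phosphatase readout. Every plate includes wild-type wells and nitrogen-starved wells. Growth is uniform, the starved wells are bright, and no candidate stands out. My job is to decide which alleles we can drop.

The natural first move is to scale each well between wild type and the starved control, then discard the low scorers. But my bright wells contain cells that quit dividing and stored their signal. The candidates keep spreading theirs into new cells, so even an active allele may sit near background. Uniform growth doesn't restore that lost contrast, and a plate reader faces the same problem as a cuvette.

Before dropping anything, I'll rerun with division blocked. I'll set up triplicates at OD600 0.3 and add 100 µL of fresh 2 M hydroxyurea in medium per 900 µL of culture. Parallel blocks will supply starting, four-hour and eight-hour samples, alongside untreated ones. Hits must gain activity per unit protein while treated wild type holds steady. Arrested cells still enlarge, so I won't call those slopes absolute flux.

The precedent is just one Atg13 allele, best supported in synthetic medium. I'll pilot that medium, checking that wells yield enough material, OD gain slows, and Sch9 phosphorylation persists, since the arrest is useful only if it spares TORC1.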